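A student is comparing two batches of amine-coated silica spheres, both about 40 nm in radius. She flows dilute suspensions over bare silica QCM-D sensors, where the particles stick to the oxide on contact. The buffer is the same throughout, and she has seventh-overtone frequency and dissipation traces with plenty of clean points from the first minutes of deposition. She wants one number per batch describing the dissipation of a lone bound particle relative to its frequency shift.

**1. When does extrapolating ΔD/|Δf| to zero coverage fail, and is this such a case?**

It fails when linkers hold particles above the sensor. Those particles interact through the liquid even when sparse, so the ratio varies roughly as |Δf|^−0.15 and reaches no measurable limit. Her spheres rest on the oxide itself, so ordinary extrapolation is appropriate.

**2. How should she obtain her number?**

She should zero both signals just before deposition and plot ΔD/|Δf| against |Δf|, using the same frequency normalization for both batches. After dropping the earliest points, where noise dominates, she fits a straight line to the low-coverage portion. Its intercept at |Δf| = 0 estimates the acoustic ratio of an isolated sphere. She reports it with the overtone and fitting range.

**3. Why should she leave out the later data?**

For adsorbed particles, |Δf| stops being proportional to coverage above about 5%, and ΔD usually peaks near 20%. Late points therefore describe a crowded layer, whereas her question concerns a single sphere.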